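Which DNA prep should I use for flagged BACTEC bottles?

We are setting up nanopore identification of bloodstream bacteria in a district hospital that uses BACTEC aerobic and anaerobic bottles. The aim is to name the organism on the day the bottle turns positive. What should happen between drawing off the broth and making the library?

Put 1–1.5 mL of broth straight into the QIAamp BiOstic Bacteremia kit, and delete human reads afterwards with NoHuman. Positive cultures generally contain mainly microbial DNA, so even ideal host depletion offers only around 60% extra data. MolYsis and QIAamp DNA Microbiome, which both deplete, have given impure, unsequenceable DNA in one lab if not more.

The direct route is established for BACT/ALERT, so first sequence several of your BACTEC bottles, pooled normally. If bases are mostly microbial or coverage comes soon enough, make direct extraction your routine.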